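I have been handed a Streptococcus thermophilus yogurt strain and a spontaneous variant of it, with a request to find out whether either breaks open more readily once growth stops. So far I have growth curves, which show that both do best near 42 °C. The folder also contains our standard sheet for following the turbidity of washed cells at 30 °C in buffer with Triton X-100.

The 42 °C optimum catches my eye, because simply omitting Triton at 30 °C might leave too little lysis to compare. Yet I need detergent-free wells, since permeabilizing both strains could wipe out a difference that depends on their membranes. For lactococci I would make plain buffer at 37 °C a main comparison. Here I will try 42 °C and 47 °C, each with and without 0.05% Triton, and give the warmer plain buffer that role.

I need three independent cultures of each strain, harvested near OD600 0.6, washed and resuspended to about 0.7 in 50 mM potassium phosphate, pH 7.0. Every suspension goes into all four conditions, with one plate per temperature. Readings every 15 minutes, minus blanks, give percentage lysis as 100 × (1 − current OD/starting OD).

Within each condition I will weigh the strain gap against culture variation, running longer if both curves stay flat. The evidence for this approach comes from one lactococcal family, so my temperatures are guesses. I will check that they give measurable lysis and repeat on another day.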